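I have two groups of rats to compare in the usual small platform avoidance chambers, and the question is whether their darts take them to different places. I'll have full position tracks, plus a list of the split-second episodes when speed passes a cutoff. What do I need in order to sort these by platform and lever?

The episodes alone tell me where speed was high, leaving out where the rat had been or ended up. And I know that in this task a large group gap in one-goal darts can become undetectable, and other gaps appear, with just a second more track either side. So I'll sort each dart into platform, lever, both or neither twice, first as detected and then padded by 1 s at both ends. Padding doesn't guarantee better labels. I'll test the groups each way and write up both, flagging any disagreement.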